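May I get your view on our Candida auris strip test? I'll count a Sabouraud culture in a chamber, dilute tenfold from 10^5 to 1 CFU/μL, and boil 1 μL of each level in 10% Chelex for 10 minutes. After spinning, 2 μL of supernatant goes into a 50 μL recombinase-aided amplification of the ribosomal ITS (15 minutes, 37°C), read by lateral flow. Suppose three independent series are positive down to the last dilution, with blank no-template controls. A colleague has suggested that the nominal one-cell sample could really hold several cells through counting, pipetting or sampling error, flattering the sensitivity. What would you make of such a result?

I'd take it as good evidence that the test detects cultured C. auris down to roughly one or a few cells per extraction. I did wonder about extra cells flattering it, but let me put numbers on that.

If the last dilution averages one cell per microliter, random sampling gives no cells about 37% of the time, one 37%, two 18%, and three or more only 8%. Drawing several by luck in all three series is therefore very unlikely. What about the average being off? A chamber count might err by roughly 20%, and five dilution steps, each biased 5% the same way, add about 30%. Even with some clumping, I get perhaps twofold or threefold, well short of the tenfold needed to move your endpoint a whole dilution.

Could so little material amplify? The ribosomal repeat supplies probably tens of ITS copies per cell, and boiling releases them, so a portion of the supernatant can contain target, provided the Chelex volume is small. Your blank controls argue against contamination supplying the signal.

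And is three out of three suspiciously good? All three aliquots would contain at least one cell about a quarter of the time, so no, though I'd expect some misses on further repeats simply from empty aliquots.

So my objection doesn't change the reading. I'd report detection at a nominal 1 CFU per extraction in three of three series, based on chamber counts.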